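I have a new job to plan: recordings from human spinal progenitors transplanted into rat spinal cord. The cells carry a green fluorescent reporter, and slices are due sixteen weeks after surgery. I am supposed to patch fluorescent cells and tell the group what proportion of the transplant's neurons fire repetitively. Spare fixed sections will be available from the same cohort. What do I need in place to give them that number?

My denominator is meant to be human neurons, but my pipette will find only green ones. In mouse cortex, some neurons from human cortical progenitor grafts show little or no EGFP and so escape patching. The basis is microscopy without counts. For spinal cells in rats, I shouldn't presume either full labeling or loss.

The spare sections can tell me. I'll stain for STEM121 to mark human cytoplasm and MAP2 to mark neurons, keeping both secondaries out of the green channel. Above all, I must pick double-positive cells with green switched off, so brightness can't influence me. Only then will I score native fluorescence and divide the dim or negative neurons by the total picked.

That stain won't work in living slices, so I'll fill patched cells with Alexa Fluor 594 and confirm them with STEM121 afterward.

I'll book the histology first. Nearly universal brightness means patching as usual. Short of that, the group gets the proportion of reporter-positive neurons that fire repetitively, together with the fraction I couldn't target.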